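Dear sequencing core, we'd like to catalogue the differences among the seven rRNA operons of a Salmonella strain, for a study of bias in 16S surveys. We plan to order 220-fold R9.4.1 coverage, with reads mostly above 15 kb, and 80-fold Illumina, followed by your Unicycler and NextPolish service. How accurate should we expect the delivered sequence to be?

Thank you for asking. Customers usually worry about operons collapsing together, but your long reads will comfortably span each one. We're more concerned that the last corrections would come from observations too local to distinguish near-identical objects. Such observations can leave one object carrying another's details, and an excellent overall score will conceal it.

Here the objects are your operons, and an Illumina read from one often fits all seven. As ordered, expect several dozen errors across the genome, probably with more than their share in repeats. Your catalogue could gain false variants or miss real ones.

We recommend adding medaka ahead of NextPolish, so that the long reads also get to correct the bases. It will make the assembly look far worse at first, with errors in the thousands, but most are homopolymer indels that the short reads then remove. Expect about six in the delivered genome, though we can't promise that none will be in an operon. Please amend the order to Unicycler, one pass of medaka with the model for our basecaller, and four passes of NextPolish, and extract your operons from the last of these.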